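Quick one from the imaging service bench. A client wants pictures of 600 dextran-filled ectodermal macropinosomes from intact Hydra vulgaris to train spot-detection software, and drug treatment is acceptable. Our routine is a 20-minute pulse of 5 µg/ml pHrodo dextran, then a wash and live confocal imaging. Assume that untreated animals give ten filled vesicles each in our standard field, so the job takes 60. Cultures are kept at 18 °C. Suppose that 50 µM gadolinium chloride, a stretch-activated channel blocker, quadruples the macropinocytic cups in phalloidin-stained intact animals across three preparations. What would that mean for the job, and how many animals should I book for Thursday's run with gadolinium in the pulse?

The tempting calculation is forty vesicles per animal and therefore fifteen animals. It assumes that four times as many cups means four times as many completed vesicles, and the staining does not establish that. Three preparations make the increase believable, and using intact animals avoids any complication from cutting. My objection concerns what was counted.

Phalloidin gives a snapshot of cups, whose number equals their formation rate multiplied by their lifetime. The client needs the number that seal around dextran during twenty minutes. If a cup normally lasts about two minutes, roughly ten rounds fit into the pulse. Stretch that lifetime to eight minutes and the snapshot quadruples with no additional vesicles. If some of those cups also fail to close, the yield falls while the staining looks spectacular.

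There is a reasonable case for faster formation, since blocking stretch-activated channels could release a mechanical brake on cup initiation. But gadolinium is an indiscriminate cation that also blocks other calcium entry and binds membrane lipids, so slower closure is credible too. Even a real increase in initiation must be matched by membrane supply and closure capacity to deliver fourfold uptake. Nothing supplied distinguishes these outcomes.

The remaining worries are minor. Dextran in the bath vastly exceeds what a few dozen vesicles can consume, so it will not run out. The pHrodo signal needs acidification, which takes time at 18 °C, but that delay is already built into the routine yield. Fifteen animals at that yield would deliver only 150 vesicles, leaving the job 450 short. The drug therefore buys no dependable saving, and exposes an adequate protocol to a possible loss.

Book 60 animals for Thursday and leave gadolinium out of the pulse, which should give about 600 vesicles on your stated yield. The result would show more cups present at one moment, with no demonstrated gain in filled macropinosomes. Slowed or failed closure is a risk, not a finding, but I am confident that these data do not justify a smaller booking.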